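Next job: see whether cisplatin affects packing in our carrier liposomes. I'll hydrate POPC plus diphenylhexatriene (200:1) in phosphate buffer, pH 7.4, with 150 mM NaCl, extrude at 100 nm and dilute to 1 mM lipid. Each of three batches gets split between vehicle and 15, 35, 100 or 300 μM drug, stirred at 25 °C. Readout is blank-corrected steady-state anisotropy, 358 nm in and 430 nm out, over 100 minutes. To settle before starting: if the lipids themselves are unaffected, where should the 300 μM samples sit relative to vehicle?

Diphenylhexatriene sits among the acyl chains, and its anisotropy reflects how far it rotates during its fluorescence lifetime. Quenching by platinum could shorten that lifetime and mimic tighter packing. However, cisplatin partitions poorly into bilayers, 150 mM chloride keeps it mostly neutral, and 300 μM is too dilute for appreciable collisional quenching of a buried probe. Its absorbance at 358 nm is only roughly 0.01 per cm and dims both polarisations equally. Vesicle scattering is shared with the vehicle samples.

With packing unchanged, the 300 μM samples should overlap vehicle throughout the 100 minutes, at roughly 0.1 for fluid POPC at 25 °C.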